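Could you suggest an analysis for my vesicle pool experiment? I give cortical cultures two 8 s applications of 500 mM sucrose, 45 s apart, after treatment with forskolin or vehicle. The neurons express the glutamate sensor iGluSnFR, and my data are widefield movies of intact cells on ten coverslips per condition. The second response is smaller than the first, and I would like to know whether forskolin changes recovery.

You can use the ordinary ratio of second response to first. That ratio needs extra care in whole-cell voltage clamp, where sucrose can raise the pipette's access resistance and shrink a large second current. Your signal is light from intact cells and passes through no pipette, so there is no resistance to measure or correct.

1. Register the frames, because hypertonic solution shrinks cells, and keep the same regions for both applications.
2. Subtract background, account for bleaching, and express each response as the fluorescence change divided by resting fluorescence.
3. Confirm that focus holds, the sensor is not saturated, and the signal returns to baseline between applications.
4. Subtract the late plateau and integrate each transient over matching windows.
5. Divide the second integral by the first, average within each coverslip, and compare forskolin with vehicle while accounting for culture batch.

Report this as recovery of sucrose-evoked glutamate release at 45 s. If each application empties the pool and the signal is proportional to release, it estimates refilling in the usual way.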